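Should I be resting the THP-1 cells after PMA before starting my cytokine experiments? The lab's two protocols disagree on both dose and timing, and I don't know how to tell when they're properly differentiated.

Yes, rest them. PMA itself drives inflammatory signalling, and a rest lowers background cytokines so that your stimulus stands out.

I'd seed 500,000 cells per mL, using 0.5 mL per well of a 24-well plate, and give 25 ng/mL PMA (about 40 nM) for 48 hours. Wash twice gently with warm medium, rest for 48 hours in complete medium without PMA, and change the medium before stimulating. Check the units in your two protocols, since 100 nM is about 62 ng/mL.

For weak stimuli, 5 to 10 ng/mL gives a quieter baseline, though attachment can be less secure. A 24-hour rest often suffices for inflammasome work, while five days gives a more mature macrophage phenotype.

Properly differentiated cells stick firmly, largely stop dividing, and become larger and more granular, with many spreading out. CD11b should rise relative to untreated cells, whereas CD14 is less dependable. The most useful check is functional, so run both lab protocols once alongside this one, with and without 100 ng/mL LPS for four to six hours, and measure TNF. Choose whichever gives healthy cells, low background and the best induction, then keep it fixed.

Store PMA as single-use DMSO aliquots away from light, and keep your stock culture below a million cells per mL, as overgrown cells differentiate inconsistently.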